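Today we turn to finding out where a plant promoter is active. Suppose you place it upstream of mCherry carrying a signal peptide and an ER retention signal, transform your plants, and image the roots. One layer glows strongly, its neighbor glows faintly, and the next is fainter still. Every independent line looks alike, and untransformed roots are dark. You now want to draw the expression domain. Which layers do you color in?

Before coloring anything, ask where the light sits inside each cell. Protein in the ER lumen generally stays home, but some of this construct's product may never get there. Free mCherry is only about 27 kilodaltons, and it slips through plasmodesmata, making a halo that resembles weak expression. Your lines agree because they share a construct, and your dark roots exclude only autofluorescence.

So zoom in, expose for the faint cells, and take a thin confocal section through their nuclei. Do you see a network and a ring enclosing a dark nucleus? Color that cell in, provided inheritance through division doesn't explain it. Is the nucleus glowing along with the cytoplasm, and more weakly with distance from the bright layer? That cell is probably receiving protein, although it might also express a little. Haze that ignores walls is probably optical spillover.

The evidence comes from Arabidopsis roots, and not every ER reporter behaves this way. Test yours by driving ER-targeted YFP from the same promoter. If the halo vanishes at comparable sensitivity, it was probably an artifact.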